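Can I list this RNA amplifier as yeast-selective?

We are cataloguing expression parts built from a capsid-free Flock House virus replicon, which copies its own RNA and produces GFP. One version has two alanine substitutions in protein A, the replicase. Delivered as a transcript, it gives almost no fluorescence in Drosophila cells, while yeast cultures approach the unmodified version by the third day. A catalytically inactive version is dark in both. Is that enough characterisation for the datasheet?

You still need to show that the fluorescent yeast contain the part you built. Protein A copies its own gene inaccurately, so a crippled version can give rise to a restored one that outcompetes it within the cell. If this happens only in yeast, a part that is defective in both hosts will look selective. Your inactive control never copies anything, so it cannot warn you.

Take yeast RNA a few hours after delivery and then daily. Remove DNA, amplify the edited region by RT-PCR with a minus-RT control, and sequence it beside the delivered transcript. Confirm that RNA has accumulated well beyond the inactive control. Then open the chromatograms and calculate, at each edited position, original-base height divided by total height.

If that share increases, drop the selective label and retest a newly purified, sequence-checked clone, as carryover of the parent behaves similarly. If the edits remain, use overlapping amplicons to look for compensating changes, and require early fluorescence to keep pace with the parent.

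Evidence for such takeovers is limited and gives no frequency for your system, so let your own traces decide.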